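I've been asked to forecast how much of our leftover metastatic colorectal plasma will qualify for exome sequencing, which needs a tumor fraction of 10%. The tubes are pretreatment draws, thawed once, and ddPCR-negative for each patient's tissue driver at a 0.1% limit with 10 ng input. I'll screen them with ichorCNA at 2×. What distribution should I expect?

My only advance information concerns one site, and I'm forecasting a property of the whole genome. A detection limit bounds only the thing detected. If that thing stops representing its source, the source can be abundant and go unseen.

The easy arithmetic says twice 0.1%, so everything is below 0.2% and nothing qualifies. That could write off usable samples. Some driver-negative plasma has substantial copy number signal, perhaps through heterogeneity, clonal evolution or assay failure. Nor can I predict the bottom of the distribution. ichorCNA sometimes sticks near 5%, even at 6× with low-purity settings, but often drops below 3% or to zero despite tumor DNA being there.

So I'll forecast a low cluster of uncertain position, with possibly a few samples in the tens of percent, and promise no particular yield. To locate our floor, I'll add healthy donors from outside the reference panel and patients independently known to have low burden. Anything well above it is plausibly real, whatever ddPCR says. If it also reaches 10%, I'll compare its profile with the tissue and put it forward for exome sequencing.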